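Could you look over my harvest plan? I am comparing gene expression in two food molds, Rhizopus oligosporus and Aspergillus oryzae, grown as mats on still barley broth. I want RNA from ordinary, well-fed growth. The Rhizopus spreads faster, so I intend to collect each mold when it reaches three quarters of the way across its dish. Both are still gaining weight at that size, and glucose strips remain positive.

Choose each harvest by the free amino acids left in the broth. Mats can gain weight after these run out, and glucose cannot tell you about nitrogen. In oomycetes, half can disappear by 20% surface coverage, and your target is 56%. Your molds may differ, so pilot each from 10% to 80% coverage. Filter the broth, precipitate protein, assay amino acids, and divide by the concentration in uninoculated broth. Collect both molds at similar values, with about half or more remaining, and verify this for every dish you harvest.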